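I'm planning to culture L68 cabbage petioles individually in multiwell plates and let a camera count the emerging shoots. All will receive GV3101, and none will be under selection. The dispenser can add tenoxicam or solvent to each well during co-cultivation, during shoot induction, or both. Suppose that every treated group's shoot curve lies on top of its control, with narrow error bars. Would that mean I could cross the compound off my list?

It wouldn't, because all my treatments begin after the petioles have been cut. The stage that responds is over before anything reaches the dispenser. With L68 and GV3101, germination on 50 µM tenoxicam raises total shoots by about 40%, while that dose during co-cultivation or shoot induction brings no improvement. Overlapping curves are what I should expect, and precise imaging can't make up for a missing treatment.

I need to divide the seed first. One lot will spend 4–5 days germinating on 50 µM tenoxicam, and the other will get matching solvent. Their petioles will then go into identical wells without the compound, with 4 mg/L 6-BA and 0.5 mg/L NAA for both co-cultivation and shoot induction. I expect to win back only some of the shoots lost through inoculation.

The wells will make it easy to trace each shoot to its explant. I'll take final counts after 25–30 days of induction and test for the transgene, since only about 2% of shoots will carry it. Tenoxicam stays on my list if the pretreated seed yields more independent transformants.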